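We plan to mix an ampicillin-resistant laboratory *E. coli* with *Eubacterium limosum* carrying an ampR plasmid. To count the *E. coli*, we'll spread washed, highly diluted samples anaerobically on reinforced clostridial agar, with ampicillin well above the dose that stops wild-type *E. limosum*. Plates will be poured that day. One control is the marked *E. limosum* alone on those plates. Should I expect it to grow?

Ampicillin decaying in storage would be the common worry, but your plates will be fresh.

You are looking at a resistance gene under just one drug and one culture format, and a blank result there can conceal protection elsewhere. That is true of ampR in *E. limosum*. For reasons still unclear, it does nothing on ampicillin agar, yet works in broth and on carbenicillin plates at about 15–25 µg/ml. Anyone judging its worth as a marker should try those before discarding it.

The blank misleads only when it is extended to other conditions, though. Your control asks whether this strain grows on your counting plates, and it uses exactly those plates. What the strain could do in liquid or on another drug cannot change that answer.

Expect no growth, and run the control and the counts as you've described.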